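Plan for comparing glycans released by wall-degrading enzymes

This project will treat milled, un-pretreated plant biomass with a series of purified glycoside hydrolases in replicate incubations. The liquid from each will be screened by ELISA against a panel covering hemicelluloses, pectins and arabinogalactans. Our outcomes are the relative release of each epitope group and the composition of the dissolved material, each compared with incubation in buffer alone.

**Governing decision.** Liquids will be kept cold from the end of digestion until coating. A conventional stop of 5 minutes at 95 °C risks losing a substantial share of the dissolved arabinogalactan and rhamnogalacturonan-I signal, and uniformly heated controls would give no warning. Precipitation of protein-linked glycans is the probable explanation, so boiling the cleared liquid is not a safe substitute.

**Controls.** Every run will contain enzyme without biomass and replicates of biomass without enzyme. A further set of the latter will undergo the conventional heat stop.

**Collection.** Tubes will rest on ice for 5 minutes before a 15-minute spin at 4,000 × g and 4 °C. After cold filtration through low-binding 0.2 µm filters, the supernatants will be divided for single use, snap-frozen and stored at −80 °C. Any concentration will be done by lyophilization.

**Coating.** One aliquot will supply the total sugar value, and assay aliquots will be thawed on ice at the last moment. Wells for composition will each receive 300 ng of glucose equivalents and be dried. Wells for release will receive equally diluted samples.

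**Residual activity.** Digestion may restart on the drying plate. Each enzyme will therefore be added, just before coating, to cleared control liquid containing a little of its soluble substrate. A signal below that of the enzyme-free mixture will mean that the substrate's epitopes are read from heat-inactivated aliquots. Pectin and arabinogalactan readings will still come from unheated aliquots.

**Interpretation.** Heating will be judged acceptable for an antibody group only if heated and unheated controls differ by no more than replicate variation. We will apply no correction factor, because the loss is only roughly characterized and may vary with tissue, buffer and added albumin. Hydrolysis will be verified by reducing-sugar assay or mass spectrometry, since an effective enzyme can lower ELISA signals by making fragments too short to adhere.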